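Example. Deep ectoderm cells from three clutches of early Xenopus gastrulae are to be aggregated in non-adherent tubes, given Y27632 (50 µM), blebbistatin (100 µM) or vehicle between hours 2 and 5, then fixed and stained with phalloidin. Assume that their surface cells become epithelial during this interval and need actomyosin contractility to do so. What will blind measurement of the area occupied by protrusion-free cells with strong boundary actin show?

I need to connect what the drugs do with what phalloidin shows. Y27632 inhibits Rho kinase and so reduces myosin activation, while blebbistatin inhibits the myosin II motor directly. Both are present during the interval in which surface cells are assumed to need contractility, so both should hold back the change from protrusive cells to smooth ones with strong boundary actin.

My first concern is that the score depends on actin, which these drugs affect directly. Could inhibited cells lose their protrusions and be mistaken for epithelium? To hide the effect, they would also have to develop strong boundary actin over much of the surface. Myosin inhibition generally weakens junctional actin belts and leaves cells protrusive, so that seems unlikely. The opposite error, missing an epithelial cell whose belt has weakened, is more plausible. It could exaggerate the decrease, but would not reverse it. ZO-1 staining would help if I were trying to prove the requirement for contractility, which here is given.

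I also wonder whether the aggregates could fall apart or the drugs fail to reach the relevant cells. The cells have had two hours to adhere, cadherin binding persists without full contractility, and the cells being scored face the medium. These concentrations are customary for Xenopus tissue, so I expect some loosening at most, with adequate inhibition.

I therefore expect blind measurement to show a clearly smaller fraction of the surface occupied by protrusion-free cells with strong boundary actin after either Y27632 or blebbistatin. Vehicle aggregates should have patches of smooth, polygonal, actin-outlined cells at five hours, while treated aggregates should retain more irregular, protrusive cells. Some patches may remain because inhibition is incomplete, and the information given does not fix the size of the reduction or which drug will act more strongly.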